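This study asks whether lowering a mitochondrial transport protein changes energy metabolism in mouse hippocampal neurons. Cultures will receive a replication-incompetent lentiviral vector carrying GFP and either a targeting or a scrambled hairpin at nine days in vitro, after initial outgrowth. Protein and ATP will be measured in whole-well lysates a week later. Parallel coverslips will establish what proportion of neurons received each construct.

Both hairpin groups will receive freshly dissolved bovine testicular hyaluronidase alongside the vector, with no medium change for at least 48 hours. A warm 90 U/mL stock in complete medium will make up one-third of each well's volume, giving 30 U/mL. The hyaluronan around established neurons appears to restrict vector entry. Without digestion, more neurons would remain untransduced, and their normal protein levels would mask the knockdown.

Coverage will be calculated on day seven after delivery as cells positive for both GFP and NeuN, divided by all NeuN-positive cells.

Support for this treatment is limited and comes from rat cortex, so a pilot will test 0, 10 and 30 U/mL in our mouse cells. Extra death is not expected, but will be checked with propidium iodide and Hoechst on days three and seven. Higher doses will be excluded because of toxicity risk.

Scrambled controls with and without enzyme will also be compared for ATP and morphology. If either changes, we will lower the dose or drop the enzyme.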